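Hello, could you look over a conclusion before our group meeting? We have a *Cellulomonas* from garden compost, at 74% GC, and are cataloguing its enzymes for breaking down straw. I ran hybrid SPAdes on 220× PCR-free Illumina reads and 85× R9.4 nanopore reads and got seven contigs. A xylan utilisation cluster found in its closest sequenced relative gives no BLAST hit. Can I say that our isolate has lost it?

Not yet. Hybrid SPAdes builds its graph from Illumina reads and uses long reads mainly to resolve it. At 74% GC, whole clusters may never enter that graph, even with a deep PCR-free library. Having only seven contigs does not show completeness.

Your priority is to assemble the nanopore reads alone with Canu. Then polish with Pilon and your Illumina reads, because R9.4 indels disrupt gene prediction.

Align the two assemblies, discounting contaminants and duplicated contig ends. Extra sequence with normal nanopore depth but little Illumina depth suggests library bias. Search both for the xylan cluster at the nucleotide level, since leftover frameshifts can hide protein matches.

Finally, map your raw long reads to the relative. Coverage throughout the cluster means you have it. Call it absent only if the long-read assembly lacks it and there is no cluster-specific coverage, ideally with reads joining its flanks.

Experience varies between labs, and your hybrid may pass these checks. Until then, say "not detected in the hybrid SPAdes assembly".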